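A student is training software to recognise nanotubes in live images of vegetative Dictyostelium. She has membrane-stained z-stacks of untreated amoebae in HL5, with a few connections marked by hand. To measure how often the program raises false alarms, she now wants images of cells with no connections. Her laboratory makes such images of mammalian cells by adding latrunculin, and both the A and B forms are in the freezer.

Question 1. Would either stock give her a valid negative set?

Neither would. Dictyostelium forms tubes in 5 µM latrunculin A, and 10 µM latrunculin B multiplies them about 25-fold, possibly with microtubule support. Correct detections would be scored as software errors.

Question 2. How should she prepare the cells?

She should apply 50 µM cytochalasin D for 20–60 minutes at 22 °C and image with the drug still present. The cells must stay alive because fixation damages tubes, and she should work quickly, before they internalize the stain.

Question 3. How can she tell that the set is really negative?

Support for this treatment is narrow, so she should inspect four DMSO-matched samples by eye: solvent, 10 µM latrunculin B, cytochalasin D and the two drugs together. Latrunculin alone should reveal many tubes, proving that she can see them, while both cytochalasin samples should have essentially none. Finding none among N cells puts the approximate 95% upper limit at 300/N tubes per 100 cells, assuming independence.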